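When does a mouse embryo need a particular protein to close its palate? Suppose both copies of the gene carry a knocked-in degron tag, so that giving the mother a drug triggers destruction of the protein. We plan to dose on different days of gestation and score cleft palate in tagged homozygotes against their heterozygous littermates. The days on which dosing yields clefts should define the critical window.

First examine tagged homozygotes that never receive the drug, comparing their protein and palates with those of wild-type littermates.

The reason follows from how a cleft could arise. A homozygote carries the engineered gene from conception and meets the drug only later. Let W be the cleft frequency in undosed wild types, U that in undosed homozygotes, and D that in dosed homozygotes. Then:

D − W = (U − W) + (D − U).

Only D − U carries information about timing, provided the drug leaves wild-type palates alone. Heterozygotes cannot stand in for U, because their untagged copy can conceal a poorly working tagged one.

Nor can U − W be assumed to be zero. One floxed mouse Lhx5 allele produces null-like brain defects without Cre, despite detectable transcript. That is a different modification, but it gives reason to test a tag too. Give the undosed groups vehicle, stain their palatal shelves before fusion, and score closure near term.

If undosed homozygotes have normal protein and palates, map the window from D − U. If they are as affected as dosed ones, make no timing claim with this line.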